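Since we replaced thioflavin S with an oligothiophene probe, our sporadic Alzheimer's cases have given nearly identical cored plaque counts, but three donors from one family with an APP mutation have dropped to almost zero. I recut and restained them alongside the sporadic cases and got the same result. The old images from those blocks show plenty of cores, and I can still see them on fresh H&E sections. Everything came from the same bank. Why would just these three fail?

Most likely, this family's Aβ fibrils have a different structure that your probe binds poorly or reports differently. Oligothiophenes are sensitive to fibril packing, which APP mutations can alter, particularly those within the Aβ sequence. Your restain and H&E already exclude a bad run or loss of cores.

There are three possibilities, in this order:

- The probe may bind weakly or fluoresce poorly on these fibrils. Try a concentration series from about a third to ten times your usual amount, or a broadly binding probe such as hFTAA.
- The emission may have shifted outside your filter or below your counting threshold. Check this first on your existing slides with a long-pass filter or spectral scan. If the cores reappear, widen the detection band.
- These donors may have had different fixation or formic acid treatment, even within one bank. Check the records, although the earlier thioflavin result makes this unlikely.

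Then stain adjacent sections with thioflavin S, the probe and an Aβ antibody whose epitope avoids the mutation, alongside a sporadic case. Cores that are positive with thioflavin and antibody but dark with the probe at all wavelengths would support a structural difference, which is worth following up.

Don't report the near-zero counts as low plaque burden. Unless you can recover those cores, use thioflavin S for the whole cohort.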